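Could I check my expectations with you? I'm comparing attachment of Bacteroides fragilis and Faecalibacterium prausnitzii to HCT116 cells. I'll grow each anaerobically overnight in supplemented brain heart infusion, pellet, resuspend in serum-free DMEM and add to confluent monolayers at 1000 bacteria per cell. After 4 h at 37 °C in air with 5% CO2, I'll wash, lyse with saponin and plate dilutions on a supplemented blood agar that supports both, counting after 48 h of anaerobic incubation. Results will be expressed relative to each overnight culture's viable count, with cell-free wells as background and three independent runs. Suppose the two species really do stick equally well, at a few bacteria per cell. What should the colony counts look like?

What catches my eye is the four hours in air. F. prausnitzii is extremely oxygen-sensitive and can lose much of its viability within minutes of exposure. B. fragilis is unusually aerotolerant for an anaerobe, with catalase and superoxide dismutase, and should survive those hours well. Your readout needs a bacterium both to attach and to stay alive, so that difference matters.

Could the monolayer protect it? The cells consume some oxygen, but the medium is continually resupplied from above, and DMEM offers little reducing protection. Washing, lysis and dilution add further exposure. I would expect losses of several orders of magnitude, and anaerobic incubation of the plates won't revive dead bacteria.

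Your controls don't rescue this either. The overnight viable count is taken before the damage occurs, and cell-free wells only measure sticking to plastic. Three runs would reproduce the same bias.

So the counts won't look equal. With roughly a million cells per well, for example, B. fragilis should give a few million colony-forming units, or a few tenths of a percent of the input. F. prausnitzii will probably give few or no colonies, even from undiluted lysate. It would look like a large difference in attachment when it was really a difference in survival.

I'd run the attachment step in an anaerobic chamber with pre-reduced medium, washes, diluents and plates, shortening it to an hour or two and checking that the monolayer stays healthy. I'd also plate each species after the same incubation and saponin treatment without cells, to confirm survival. If you have to work in air, species-specific qPCR or microscopy would count attached bacteria regardless of viability, although you would then be measuring attachment of mostly dead F. prausnitzii.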